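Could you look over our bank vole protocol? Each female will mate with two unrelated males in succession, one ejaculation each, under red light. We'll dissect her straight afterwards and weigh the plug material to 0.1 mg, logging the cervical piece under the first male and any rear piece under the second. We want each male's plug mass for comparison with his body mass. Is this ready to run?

Your logging step uses the place where an object comes apart to decide who made each portion. When two soft deposits are pressed together, they can set into one mass, which later breaks wherever it is weakest. The pieces may look quite distinct even though the break runs through one contributor's material.

Here the deposits are the two ejaculates. In bank voles, the cervical piece can contain protein from both males, with only part of the second male's plug lying behind it. Your log would credit the first male with some of his rival's material and short the rival by the same amount, distorting any relationship with body mass. The balance can't reveal that amount, or how much of the first plug was lost.

So change the protocol before starting, because plugs that separate cleanly need not separate by male. Record each piece's position and mass, and their total. Wherever mixing is suspected, including these split plugs, enter both males' plug masses as missing, exclude them from the body mass analysis, and report how many cases there were. To get the measurement you want, rest each male for at least a week, mate him with a female who has no other partner, and weigh that plug.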